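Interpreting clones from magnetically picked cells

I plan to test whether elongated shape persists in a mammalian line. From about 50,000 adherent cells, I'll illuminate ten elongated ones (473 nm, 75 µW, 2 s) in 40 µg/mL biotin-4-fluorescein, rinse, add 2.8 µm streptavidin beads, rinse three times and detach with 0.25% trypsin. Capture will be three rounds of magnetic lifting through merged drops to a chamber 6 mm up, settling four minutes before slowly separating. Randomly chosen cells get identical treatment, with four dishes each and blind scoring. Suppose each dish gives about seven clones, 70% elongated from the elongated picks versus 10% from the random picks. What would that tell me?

A chosen cell receives two seconds of blue light in dye, acquires beads, and then rounds up in trypsin. It spends at least twelve minutes suspended during capture before settling, spreading and dividing. Its original shape is therefore lost before collection, but its identity is carried by the tag applied while it was still elongated. Any elongation in the resulting clone has to be rebuilt. Light, trypsin or beads could disturb spreading for hours or days, but random picks undergo the same treatment, and beads are diluted by division. Handling is thus an unlikely source of a sevenfold difference between grown clones.

An untagged neighbour could also make the journey, by catching a stray bead or riding a current as the drops merge. With 50,000 cells present, carryover of just 0.01% would supply five cells, so a yield of seven clones does not itself prove purity. However, a bead-free cell sinks during each four-minute wait and must be carried upwards three times, while the rinses remove most loose beads.

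The outcome also limits the contamination. Stray cells should give about 10% elongated clones in both groups, so they would shrink the contrast. Even if every correctly picked cell gave an elongated clone, a result of 70% allows only about a third of the clones to be strays. Contamination could therefore cause persistence to be underestimated, but could not create it.

The result would show that elongated shape is a heritable tendency in this line, surviving detachment and the divisions needed to form a clone. Roughly 20 of 28 clones versus 3 of 28, consistent across dishes, is a strong enrichment, and it also shows that the capture recovers mostly the intended cells. The 70% is an approximate figure for cells that survive and grow. It does not distinguish genetic from epigenetic inheritance or establish stability beyond the period observed.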